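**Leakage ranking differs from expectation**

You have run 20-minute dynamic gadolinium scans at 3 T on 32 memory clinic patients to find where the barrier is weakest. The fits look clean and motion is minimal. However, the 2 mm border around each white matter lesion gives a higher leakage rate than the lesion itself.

Rerun the repeated-measures comparison with plasma volume (vp, the Patlak intercept) as a covariate. The slope combines permeability with vessel surface, so borders might simply contain more vessel wall. Present regional vp beside the adjusted and unadjusted contrasts, with confidence intervals. Inspect which way vp runs, because findings for lesions and borders conflict between labs.

If the gap remains, leakier walls are plausible but unproven. If it closes, they remain possible. Lesions may have sparse, widened vessels that hold extra plasma for their surface, so matching on vp does not match surface.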